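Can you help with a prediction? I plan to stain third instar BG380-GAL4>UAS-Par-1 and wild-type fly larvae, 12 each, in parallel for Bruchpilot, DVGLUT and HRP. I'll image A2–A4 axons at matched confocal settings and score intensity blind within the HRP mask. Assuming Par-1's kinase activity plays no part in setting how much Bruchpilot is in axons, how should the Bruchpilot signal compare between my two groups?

If this experiment misled you despite clean staining and matched imaging, the likeliest route would be Bruchpilot rising because the neurons were making lots of transgenic protein, with the kinase getting the blame. Wild-type larvae carry neither the driver nor that load, so they can't separate the two.

For that to happen, though, expression would have to disrupt transport or trap Bruchpilot enough to raise its intensity across the nerve. Larval motor neurons routinely tolerate GAL4-driven proteins without that, and jams usually involve aggregating proteins or ones that interfere with transport machinery. Par-1 can affect microtubules, but chiefly through phosphorylation, which your assumption rules out as an influence here. A general jam should also show up as DVGLUT accumulations and probably HRP swellings. What you could miss is selective trapping of Bruchpilot by Par-1 protein itself, which is possible, but nothing here suggests it.

So, under your assumption, I'd expect about the same Bruchpilot intensity in both groups, with faint, sparse axonal puncta and a ratio near one. A clear increase, especially with DVGLUT and HRP unchanged, would cast doubt on the assumption, and a comparably expressed kinase-dead Par-1 would then be the follow-up.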